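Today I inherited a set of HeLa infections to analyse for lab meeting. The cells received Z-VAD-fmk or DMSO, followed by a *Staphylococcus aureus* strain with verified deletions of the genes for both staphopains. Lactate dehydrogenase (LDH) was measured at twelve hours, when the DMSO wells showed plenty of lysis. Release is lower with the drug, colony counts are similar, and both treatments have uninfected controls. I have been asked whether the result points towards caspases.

The usual first move is to calculate protection and read it as evidence of caspase involvement, so I'll check whether anything prevents that here. That reading can fail in epithelial infections when the bacteria make staphopain A. The protease promotes apoptosis-like death, and Z-VAD-fmk inhibits it, which could protect cells without changing colony counts.

This strain has no staphopain genes. The drug cannot be protecting cells by inhibiting an enzyme that is absent, so I have no reason to order purified staphopain or set up extra strains. There is also enough lysis in the DMSO wells to give a meaningful ratio.

I'll go ahead as usual. For each independent experiment, I'll subtract the matching uninfected values and calculate 1 − (drug LDH / DMSO LDH), then show the mean and spread. The similar counts argue against protection through a lower bacterial load.

My slide will say that the result supports caspase involvement, with the ordinary caveat that Z-VAD-fmk can affect host cathepsins and calpains. A caspase knockout would be the way to firm that up.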